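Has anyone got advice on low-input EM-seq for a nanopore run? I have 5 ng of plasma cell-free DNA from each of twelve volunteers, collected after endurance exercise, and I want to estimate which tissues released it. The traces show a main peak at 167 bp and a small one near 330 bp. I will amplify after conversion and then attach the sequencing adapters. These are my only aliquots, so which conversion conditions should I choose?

A quick answer based on "low input" and "nanopore" would wrongly send you to a protocol for multi-kilobase DNA, whose size selection would discard most of your library.

That protocol addresses a real problem. When inserts are 5–10 kb, denaturing at 85 °C probably breaks an appreciable share of strands, and each broken strand is lost to PCR. Switching from 20% formamide to about 67% and heating to only 80 °C then improves yield.

Your main peak, however, is 167 bp. The chance of a break grows with the length of the molecule, whichever instrument reads it, and you have no multi-kilobase inserts to preserve. Use the ordinary conditions:

1. Add the kit's unmethylated and methylated controls, fragmented to a size similar to your DNA. Leave the plasma DNA unsheared.
2. Perform end repair, EM-seq adapter ligation and TET2/BGT protection according to the manual.
3. Do the normal bead cleanup and recover 16 µL.
4. Add 4 µL formamide to reach 20%. Denature for 10 minutes at 85 °C, then put the tubes on ice.
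5. Add the APOBEC reagents and incubate for the time your kit specifies.
6. Purify and amplify with the supplied uracil-tolerant polymerase, using the recommended cycle number for 5 ng.
7. Clean up at a bead ratio that retains short inserts. Prepare the nanopore library with the short-fragment wash, and make sure the run's minimum read length will keep your products.

Once adapters are trimmed, insert lengths should roughly resemble your starting traces. Before estimating tissue contributions, remove duplicates and inspect both controls. The unmethylated one should be almost completely converted, since leftover cytosines are scored as methylation, and the methylated one should retain its CpG signal.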